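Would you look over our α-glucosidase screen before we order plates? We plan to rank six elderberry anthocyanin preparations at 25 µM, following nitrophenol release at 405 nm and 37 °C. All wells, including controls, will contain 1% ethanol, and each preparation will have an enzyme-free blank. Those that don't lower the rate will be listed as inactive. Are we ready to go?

Solvent inhibition is what most people would query, but your ethanol is matched throughout.

Less secure is the assumption that one calibration serves every mixture. When a sample makes a product easier to see, the extra signal can make up for lost activity, and blanks that never form product won't expose it. If elderberry does this to nitrophenol, your inactive list could contain real inhibitors.

Black carrot anthocyanins, even HPLC-purified ones, can conceal α-amylase inhibition by inflating apparent chloronitrophenol release at this wavelength. The mechanism is unsettled and labs' observations conflict, so for your system this is only grounds for checking.

Add a non-optical test of null results before you rank. For single-injection calorimetry, start from the amylase conditions of about 1 mM substrate and 5 nM enzyme, adjusting until reactions give measurable heat and finish. Compare 0, 25 and 100 µM anthocyanin, looking for slower release of a similar total heat. Should inhibition at 25 µM show up only in the calorimeter, rank all six there.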